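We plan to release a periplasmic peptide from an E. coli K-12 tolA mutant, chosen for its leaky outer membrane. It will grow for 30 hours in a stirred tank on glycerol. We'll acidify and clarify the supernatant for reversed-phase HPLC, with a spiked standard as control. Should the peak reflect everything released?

Possibly not. Your control is freely dissolved, whereas your product may be packaged, and reagents overlook what they cannot reach. Kidney collecting ducts look silent when calcium dye is injected under the organ's capsule, probably because it never gets to them.

Mutants in tolA shed membrane vesicles. After strong Lpp knockdown in tanks, such vesicles probably explain why acid and HPLC can miss nearly all the peptide. I suspect that you'll read low too, and undervalue the strain, though that needs checking.

A clear spike peak won't settle it. Heat whole, unfiltered supernatant in SDS sample buffer and quantify it by Tricine SDS-PAGE against purified standards. Do this for early, middle and late tank samples, and rely on HPLC only if it matches throughout. Otherwise, report the gel values.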